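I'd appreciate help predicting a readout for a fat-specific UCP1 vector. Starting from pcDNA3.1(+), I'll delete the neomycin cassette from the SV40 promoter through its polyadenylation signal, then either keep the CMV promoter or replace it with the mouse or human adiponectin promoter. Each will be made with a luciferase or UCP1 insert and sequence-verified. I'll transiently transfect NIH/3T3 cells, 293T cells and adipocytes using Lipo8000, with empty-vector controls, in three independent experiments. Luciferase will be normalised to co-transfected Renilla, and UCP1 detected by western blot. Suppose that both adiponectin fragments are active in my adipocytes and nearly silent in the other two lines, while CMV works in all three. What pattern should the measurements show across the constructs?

Let's start with the piece we cut out, since it does more than confer drug resistance. The SV40 promoter contains an enhancer and the SV40 origin, and 293T cells make large T antigen, which replicates plasmids carrying that origin. Our vectors lose that amplification, so expression in 293T may be lower than with intact pcDNA3.1. Could this distort our comparison? It would have to affect the promoters' constructs differently, but they all share the deletion. Each insert keeps its BGH polyadenylation signal, and transient transfection needs no selection. Losing a nearby viral enhancer should, if anything, reduce leakage from the adiponectin promoters.

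Next we have the lipid reagent and the Renilla plasmid. Adipocytes usually transfect poorly, and Renilla's own promoter will vary in strength between cell types. If that plasmid carries an SV40 origin, it will also replicate in 293T. These effects could shift the ratios severalfold between cell types, but they are largely shared within each one. We therefore compare each construct with CMV and empty vector in the same cells.

Finally, what does UCP1 itself do? Uncoupling could lower ATP, but UCP1 and luciferase are on separate constructs, so it won't disturb the reporter wells. Brown or beige adipocytes may also make their own UCP1, which the empty-vector lane will show.

So we expect CMV to give high normalised luciferase and a UCP1 band at about 33 kDa in all three cell types. Both adiponectin constructs should give luciferase clearly above background and extra UCP1 in adipocytes, with near-background luciferase and little or no UCP1 in NIH/3T3 and 293T. Empty vector should give background light and only endogenous UCP1. The adiponectin signals will probably be weaker than CMV even in adipocytes, and the blot will be less sensitive than the luciferase assay. We can't rank mouse against human from what we have, but both should show the same adipocyte-selective pattern.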